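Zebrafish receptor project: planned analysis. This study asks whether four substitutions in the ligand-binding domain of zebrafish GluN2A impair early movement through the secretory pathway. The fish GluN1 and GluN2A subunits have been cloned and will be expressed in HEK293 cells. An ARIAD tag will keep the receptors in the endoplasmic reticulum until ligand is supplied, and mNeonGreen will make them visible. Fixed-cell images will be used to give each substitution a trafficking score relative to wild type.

Most people would begin by tracking overlap with the Golgi marker GM130. That reports export only when cargo accumulates there, and mammalian GluN1/GluN2A can arrive at the HEK293 surface within an hour while the overlap curve remains flat. Normal and trapped receptors would then score alike. We therefore plan to score surface delivery at 60 minutes. The evidence is narrow, other laboratories' results are inconsistent, and fish subunits may differ, so validation comes first.

1. Place ARIAD and extracellular mNeonGreen on the GluN1-1a equivalent, because tagged GluN2A can escape without ligand. Cotransfect it with untagged GluN2A at 1:2 and wait about 24 hours.
2. Run wild type through both readouts at 0, 30, 60 and 120 minutes. Define Golgi enrichment as mean intensity inside the GM130 mask divided by mean intensity outside. Include mammalian GluN1/GluN3A at 0 and 30 minutes, which should rise.
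3. If the control rises while the fish receptor stays flat but surfaces, continue below. This would not prove Golgi bypass, since fast transit or a small exported fraction could look the same. If the fish receptor does accumulate, Golgi enrichment is also usable.
4. Treat every variant with 1 µM ligand for 60 minutes, provided the pilot confirms that timing. Keep untreated partners and a treated GluN1-only sample, all of which should lack surface signal.
5. Apply 4% paraformaldehyde for seven minutes. Omit detergent, label with anti-mNeonGreen and a spectrally separate secondary, and fix again.
6. Calculate background-subtracted surface label over native mNeonGreen for each whole cell, relative to released wild type. Aim for at least 50 cells per condition from independent transfections.
7. Fit log-transformed scores with variant and ligand as factors. Expect moderate defects to remove about a third of the signal and severe ones about nine tenths.
8. Look for matching deficits in steady-state surface expression, and measure antibody uptake wherever internalization could explain a difference.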